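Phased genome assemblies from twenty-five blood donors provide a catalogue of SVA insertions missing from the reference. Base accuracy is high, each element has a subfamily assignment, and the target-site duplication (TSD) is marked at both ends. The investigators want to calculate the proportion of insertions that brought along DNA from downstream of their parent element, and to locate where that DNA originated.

The natural first attempt is to keep extra sequence of at least 30 bp that maps uniquely. Following the copying process shows why this undercounts.

A parent reads, in order, SVA, tail, TSD, further flank. A transcript extending beyond the tail thus acquires the parent's TSD first, and may carry only about 9 extra bases. Hence, retain all non-SVA, non-poly(A) sequence preceding the offspring's own downstream TSD, ignoring isolated tail substitutions and leaving repeats unmasked.

Nine bases cannot be placed genome-wide, but their position is predictable. Select parents by subfamily and shared variants, align the whole insertion, and require a match immediately after the parent's tail, beginning with its TSD. Each candidate matches k random bases with probability 1/4^k, so N candidates give N/4^k chance matches. This is optimistic for A-rich segments, so test unrelated SVA flanks too. Leave unmatched segments unresolved, and give proportions with and without short calls.

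Finally, parents copy repeatedly, so longer segments can hit siblings. Copying adds a tail and encloses segment and SVA within one TSD pair. Excluding hits with either mark leaves the origin, usually also present in chimpanzee.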